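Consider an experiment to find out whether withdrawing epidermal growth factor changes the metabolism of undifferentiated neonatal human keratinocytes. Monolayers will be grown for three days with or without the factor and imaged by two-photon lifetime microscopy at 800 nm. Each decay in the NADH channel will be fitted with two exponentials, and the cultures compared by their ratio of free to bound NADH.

Settle the excitation wavelength before comparing cultures. In these cells, amplitude-weighted mean lifetime climbs by about half between 725 and 810 nm, so the laser setting alone alters the ratio. The likely reason is keratin, whose emission overlaps that of NADH and whose 1.5 ns decay resembles bound NADH. A good fit offers no protection.

Image the same fields at 725, 750, 780 and 810 nm, matching power, pulse width and approximate photon counts. Return to 725 nm to check for photodamage, and put fibroblasts in the same buffer through the same series.

A rise confined to the keratinocytes reveals interference but leaves its source unidentified. If both cell types rise, or the keratinocytes stay near 1.5 ns, the test is inconclusive and you should assume interference. A short, flat lifetime permits the usual analysis at 725–750 nm.

Otherwise, try one wavelength within 720–750 nm, below any rise, collecting near 470 nm. This has not been shown to improve metabolic estimates in cells, so report the ratios as apparent and confirm any growth factor effect by oxygen consumption.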